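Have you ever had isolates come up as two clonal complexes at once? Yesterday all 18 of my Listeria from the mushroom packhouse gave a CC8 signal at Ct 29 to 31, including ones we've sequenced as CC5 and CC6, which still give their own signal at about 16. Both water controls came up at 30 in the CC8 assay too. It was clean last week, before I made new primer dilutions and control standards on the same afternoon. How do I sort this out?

This is almost certainly contamination of the CC8 assay, most likely from control standard getting into the new primer dilutions. Mixed cultures can give two clonal complexes, but they wouldn't make your water positive. A uniform Ct of 30 means about the same small amount of template in every well, roughly 10,000-fold below your real signals.

Discard that afternoon's working dilutions and opened water. Clean the bench, racks and pipette exteriors with fresh 10% household bleach, leave it for ten minutes and rinse. Then make new dilutions with filter tips, using a space and pipettes that haven't seen standards or PCR products.

Run three or four water controls per condition, starting with all fresh reagents and swapping in any opened probe or master mix you want to keep, one at a time. Add a positive control last.

- If everything is clean, the discarded dilutions or water were the likely source, and you can carry on.
- If one old reagent brings the signal back, throw it out.
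- If the fresh setup still gives a steady Ct of 30, suspect the primer or probe stocks and reorder them. Order separately from any synthetic control, which can contaminate oligos during manufacture.
- If you get scattered late positives, suspect the pipettes or workspace, and set up in another room with borrowed equipment.

Treat yesterday's CC8 results as invalid and repeat all 18 once the waters are clean. Don't rescue them by tightening the cutoff, although none looks like a true CC8, which should come up near 16. The CC5 and CC6 calls stand provided their own controls were clean. If an isolate keeps a late signal despite clean waters, re-extract from a single colony alongside an extraction blank.

In future, make single-use primer aliquots before handling any template, and store concentrated standards in a separate area. They can hold billions of copies per microlitre, so an invisible droplet is enough.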